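# Measuring LC3B lipidation with purified enzymes and liposomes

## Why can the band shift mislead?

In purified reactions with the TECPR1–ATG5–ATG12 ligase, a soluble form of LC3B runs at the same position as lipidated LC3B-II on SDS-PAGE. Counting the whole fast band therefore overestimates lipidation and can make an inactive reaction look active. The size of the error isn't established.

The soluble form requires ATP and ATG7, but not ATG3 or liposomes. It may be AMPylated LC3B, although that hasn't been shown directly.

Omitting ATP removes both fast species, so that control looks clean even when the problem is present. Always include a no-ATG3 control too, which prevents lipidation but keeps the soluble band.

## How do I separate the two forms?

Pelleting the liposomes is a workable way, though its accuracy hasn't been compared with other readouts.

1. Spin the reactions and controls before adding detergent or sample buffer, for example at 68,000 rpm for 15 minutes in a TLA100.1 rotor.
2. Remove the supernatant completely. It holds unmodified LC3B-I and the soluble fast form, while LC3B-II pellets with the membranes.
3. Bring both fractions to the same final volume in sample buffer, run equal volumes and stain with Coomassie.
4. Calculate **% lipidated = 100 × fast pellet band / all LC3B bands in both fractions**. The fast supernatant band belongs only in the denominator. If the pellet holds negligible LC3B-I, this is simply the percentage of LC3B pelleted.

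Pelleting alone doesn't prove lipidation, so subtract the no-ATG3 percentage as background. Any liposomes left in the supernatant make the result too low. If they sediment poorly, try a longer spin or flotation.

## Which reactions does this affect?

The overlap occurs on Coomassie-stained 4–15% gels after three hours at 37°C with 5 μM LC3B, 1 μM each of ATG7, ATG3, ATG5–ATG12 and TECPR1, 5 mM ATP and 1 mM MgCl₂. Suitable liposomes contain 20% phosphatidylethanolamine as substrate and 20% sphingomyelin to activate this ligase. Whether the overlap matters in ATG16L1-driven reactions, with other LC3/GABARAP proteins or at shorter times isn't established.

## When can I skip the spin?

Run unfractionated complete, no-ATG3 and no-ATP reactions on your usual gel at your longest time point. If the no-ATG3 lane has a band at the LC3B-II position that the no-ATP lane lacks, pellet the liposomes. If that band is negligible or clearly resolved from LC3B-II, use whole-reaction band shift under those conditions. If you can't run this check, pellet.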